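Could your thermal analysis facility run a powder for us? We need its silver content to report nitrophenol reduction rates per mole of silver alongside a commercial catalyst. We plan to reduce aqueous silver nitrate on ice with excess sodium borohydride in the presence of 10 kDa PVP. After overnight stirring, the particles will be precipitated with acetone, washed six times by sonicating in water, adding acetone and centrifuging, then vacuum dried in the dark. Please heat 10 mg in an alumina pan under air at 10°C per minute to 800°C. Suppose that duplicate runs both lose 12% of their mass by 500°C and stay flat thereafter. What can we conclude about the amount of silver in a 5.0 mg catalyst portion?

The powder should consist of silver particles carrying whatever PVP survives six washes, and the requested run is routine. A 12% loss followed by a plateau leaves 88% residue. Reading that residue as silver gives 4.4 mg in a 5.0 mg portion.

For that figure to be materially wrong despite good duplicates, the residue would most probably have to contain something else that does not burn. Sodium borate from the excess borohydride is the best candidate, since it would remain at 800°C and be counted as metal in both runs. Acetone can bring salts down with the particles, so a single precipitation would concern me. Do six washes improve matters? A wash removes only what is still dissolved when the supernatant is poured off. Here acetone goes in before every spin, so each cycle recreates the conditions of the first precipitation. Sodium borate dissolves in water but poorly in acetone-rich mixtures, and it could return to the pellet every time.

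The trace offers no protection against that. Hydrated borate would give up its water within the 12% loss and then sit in the pan at constant mass. The plateau suggests that the PVP has burned away, and the duplicates show that the powder is uniform, but neither identifies the residue. Carryover is thus a real risk, although its size cannot be calculated from the recipe. Counting salt as metal would make your catalyst appear slower per mole than it is.

I would conclude only that a 5.0 mg portion contains no more than about 4.4 mg of silver, or 41 micromoles. For the rate denominator, dissolve a weighed sample of the same batch in nitric acid and determine silver by ICP-OES. I am confident in the ceiling, but cannot say how far below it the true value lies.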